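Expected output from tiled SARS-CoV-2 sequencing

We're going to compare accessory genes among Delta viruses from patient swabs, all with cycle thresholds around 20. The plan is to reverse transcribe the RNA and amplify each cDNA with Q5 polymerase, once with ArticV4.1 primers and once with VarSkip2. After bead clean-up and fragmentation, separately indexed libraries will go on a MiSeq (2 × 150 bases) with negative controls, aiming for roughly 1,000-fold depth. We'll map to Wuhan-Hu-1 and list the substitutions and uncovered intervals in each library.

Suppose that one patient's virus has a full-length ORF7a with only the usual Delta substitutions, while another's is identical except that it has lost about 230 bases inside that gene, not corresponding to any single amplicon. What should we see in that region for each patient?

If I imagine this comparison ending wrongly despite clean negative controls, the likeliest mistake is that I treated an uncovered interval as the exact sequence missing from the virus. Blanks reveal contamination, but they cannot show that an amplicon failed or that the mapper discarded a junction.

Could the intact gene look deleted? A primer mismatch can suppress an amplicon, but at a cycle threshold of 20 and 1,000-fold depth, even a tenfold loss leaves roughly 100 reads. A convincing false deletion would need near-total failure at the same place in two differently positioned primer schemes. That is unlikely with ordinary Delta substitutions.

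Could the real deletion look too large? That is quite plausible. ARTIC amplicons are roughly 400 bases long and VarSkip amplicons roughly 550 to 600, so losing 230 bases can easily remove a primer site. The affected amplicon then fails, and retained sequence goes uncovered wherever no neighbour overlaps it. An amplicon with both primers outside the deletion simply gives a shorter product. Its junction reads may be soft-clipped or split during mapping, but the missing bases still lack coverage.

I therefore expect the first patient to show continuous ORF7a coverage with both schemes, with uneven depth and the usual Delta changes, typically V82A and T120I. The second should show essentially no coverage over the same roughly 230 bases in both libraries, and no calls for substitutions within that stretch. Either gap may extend further, towards amplicon boundaries, if a primer site was lost. That shared gap, in sequence well covered in the first patient, is good evidence of a deletion. I would take its exact ends from split reads, or from a flanking PCR and Sanger sequencing if neither scheme spans the junction.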